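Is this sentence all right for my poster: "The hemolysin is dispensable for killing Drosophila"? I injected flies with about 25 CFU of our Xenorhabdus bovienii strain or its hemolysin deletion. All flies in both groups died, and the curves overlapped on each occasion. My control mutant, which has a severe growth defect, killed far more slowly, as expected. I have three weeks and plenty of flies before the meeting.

"Dispensable" could dismiss a gene that matters. Even 25 cells may overwhelm flies despite a mild defect, and your control demonstrates sensitivity only to severe ones.

Reduce the wild-type inoculum in threefold steps until mortality is around 90–95%. Compare the strains there and threefold higher, using over 50 flies per group and plating to verify equal doses. Be wary near 3 CFU, where 5% receive no bacteria. Follow them for about four days, apply a log-rank test at each dose, and repeat independently. Until then, print "No difference was detected at 25 CFU."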